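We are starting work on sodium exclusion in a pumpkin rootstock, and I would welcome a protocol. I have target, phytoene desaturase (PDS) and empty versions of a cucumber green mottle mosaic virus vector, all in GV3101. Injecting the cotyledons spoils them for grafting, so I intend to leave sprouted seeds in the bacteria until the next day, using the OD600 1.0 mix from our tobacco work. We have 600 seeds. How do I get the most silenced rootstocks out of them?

The change that matters most is a thinner suspension. Seeds exposed for a whole day often silence best well below the density used on leaves, and your tobacco mix could leave you with a fraction of the plants you might have had.

Grow the cultures with antibiotics for about 24 hours at 28°C. Resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Take OD600 0.4 as your working value, calculating stock volume as final volume × 0.4 / stock OD600. Give the sprouted seeds one day in it and plant them, leaving out vacuum, wounding and additives.

That density works in pumpkin but is not known to be the best. Spend some seed first on replicate PDS batches at 0.2, 0.4, 0.6, 0.8 and 1.0, all soaked equally long. Note deaths, and adopt whichever gives the most graftable, bleached plants per seed treated. Match each density with empty vector, since heavy inoculation can mimic bleaching. Finally, measure your target transcript in roots by RT-qPCR at grafting age, because counting white plants does not tell you how strong the knockdown is.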